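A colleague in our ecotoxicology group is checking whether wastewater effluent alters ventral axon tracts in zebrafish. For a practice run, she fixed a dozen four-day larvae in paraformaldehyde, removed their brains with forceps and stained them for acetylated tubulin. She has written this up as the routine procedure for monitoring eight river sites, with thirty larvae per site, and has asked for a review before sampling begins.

Her approach suits a dozen specimens, but at around five minutes apiece, 240 brains would require twenty hours of dissection. I recommend trichloroacetic acid (TCA) fixation and a short collagenase digestion, after which the bodies crumble and the brains stay whole.

The essential change comes at fixation. TCA precipitates proteins without cross-linking them, which probably makes connective tissue easier to digest. She should not count on the same behavior from larvae already in paraformaldehyde.

1. Anesthetize each site's larvae and fix them in 2% TCA in PBST, meaning phosphate-buffered saline (PBS) plus 1% Triton X-100. Allow several hours at room temperature or a night at 4°C.
2. Rinse in several changes of PBST.
3. Add 1 mg/mL collagenase in PBS and rock for 10–20 minutes under close observation.
4. Halt digestion with repeated PBST rinses at the first sign of disintegration, and no later than 20 minutes.
5. Swirl gently in a Petri dish of PBST. Pick out the brains, which often trail a spinal cord.
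6. Block for an hour in PBST containing 5% normal goat serum and 2% bovine serum albumin. Skip methanol and proteinase K.
7. Apply anti-acetylated tubulin, initially at 1:1,000, overnight at 4°C. Wash, then apply secondary antibody at 1:500 for another night at 4°C.
8. Mount in PBS in a well of layered electrical tape, just deep enough that moving the coverslip rolls the brain.

Support for this preparation is qualitative, and the best collagenase type and temperature are unsettled. She should first digest unexposed larvae for 10, 15 and 20 minutes at room temperature, count whole brains per starting larva and check for unbroken fluorescent tracts. Fragmented brains call for less time.

Tubulin stains well, but further antibodies need testing against paraformaldehyde controls. Her original procedure remains preferable for TCA-sensitive antigens, native fluorescence or bright-field anatomy.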